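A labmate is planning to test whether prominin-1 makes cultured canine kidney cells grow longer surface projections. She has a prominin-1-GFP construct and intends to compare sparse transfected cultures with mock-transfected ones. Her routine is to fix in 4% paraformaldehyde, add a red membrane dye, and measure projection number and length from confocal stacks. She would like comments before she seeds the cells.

Most people would reach for DiI-C18 and treat both dishes alike. Yet in fixed cells overexpressing a different membrane protein, M6a, that dye leaves induced tubules partly unlabelled. Should prominin-1 projections behave similarly, she would underestimate the effect despite identical handling.

I would have her trace GFP and replace the mock transfection with a GFP-tagged membrane control that induces no projections, matched for expression and delivery to the surface. The dye should stay only if independent tracings show it covering the tagged projections to their tips.

She also needs to test her fixative. It removes around half the filopodia in at least one overexpressing cell line, and no comparison between two fixed channels would expose such a loss in hers. She should record GFP in about 5–10 living cells from each group, exposing for the projections, then fix, stain and record the same cells again. A fall in GFP counts or lengths in either group, larger than repeat tracing and successive live frames would explain, means imaging both groups live, rapidly and at low light. Without such a fall, she should proceed with fixed GFP stacks.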